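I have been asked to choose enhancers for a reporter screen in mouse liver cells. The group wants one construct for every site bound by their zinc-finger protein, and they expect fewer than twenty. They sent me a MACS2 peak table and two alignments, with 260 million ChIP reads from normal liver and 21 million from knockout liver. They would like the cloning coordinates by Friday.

Any site absent from that table will never be cloned, so I need to trust it first. The ChIP is about twelve times deeper than the knockout. Letting MACS2 scale away that difference could cost around half the sites I would find by actually sampling reads.

I'll take five random tenths of the ChIP, with different seeds and duplicates still present, and call each against the knockout at q = 0.05. The effect is not widely tested, so I'll compare these with a full-depth call. If they find more, the supplied table gets set aside.

Then I need to ask whether the panel is complete. I'll get fragment length L from cross-correlation and rerun the tenths with `-p 0.001 --scale-to large --nomodel --extsize L`. Peaks consistently passing an irreproducible discovery rate of 0.01 across all pairwise comparisons should match the stricter subset calls. If they don't, I'll try other depths before choosing coordinates.

The stable sites go to ChIP-qPCR against knockout liver, then to cloning. Weak candidates spotted by browsing related genes will be listed separately.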